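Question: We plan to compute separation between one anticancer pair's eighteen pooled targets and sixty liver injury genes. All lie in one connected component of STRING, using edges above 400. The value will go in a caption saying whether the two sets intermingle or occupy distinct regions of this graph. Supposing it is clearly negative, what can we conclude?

Best answer: A derived score can mislead when it stands in for something else while responding to other traits. In yeast, small volume gain before commitment to division can suggest faulty timing when growth is merely slow. Network separation has that weakness as a proxy for risk: synergistic pairs without warnings tend to lie nearer both toxicity and disease genes than antagonistic, flagged pairs, perhaps through having more numerous or central targets. Propagation with enrichment serves that purpose better, except for heart and nerve toxicity.

Your caption, however, concerns graph geometry, which is exactly what separation defines. Compute s = d_AB − (d_AA + d_BB)/2 as usual. If it is negative, between-set distances are shorter than the average within-set distance, so write that the sets overlap topologically in this network.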